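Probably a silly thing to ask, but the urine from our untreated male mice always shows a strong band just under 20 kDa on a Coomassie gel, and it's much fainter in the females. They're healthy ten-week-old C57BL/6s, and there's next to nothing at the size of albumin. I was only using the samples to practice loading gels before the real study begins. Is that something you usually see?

Yes, that's normal. The band is almost certainly the major urinary proteins (MUPs), which run at about 18 to 19 kDa. They're made in the liver, pass readily through the kidney and carry pheromones for scent marking. Testosterone drives their production, so adult males excrete several times more than females. With next to nothing at albumin, about 66 kDa, your samples look just as healthy C57BL/6 urine should.

For the real study, 1 to 2 µL of male urine is usually plenty to see MUPs on a 15% or 4 to 20% gel. If you're looking for kidney damage, compare within each sex and use the albumin to creatinine ratio, since MUPs dominate total protein. Freeze a few aliquots of this practice urine as a handy normal reference.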